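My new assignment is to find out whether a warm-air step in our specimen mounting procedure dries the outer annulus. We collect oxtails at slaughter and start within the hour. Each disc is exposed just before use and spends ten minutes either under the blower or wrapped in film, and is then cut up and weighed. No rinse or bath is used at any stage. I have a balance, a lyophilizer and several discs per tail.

My first question is whether the wrapped discs are a fair reference. Controls can mislead when whole discs are cultured with time to swell freely, because their outer annulus may gain water and make another group look dehydrated. Reports of that are inconsistent between labs, so in a culture experiment I would check it with day 0 discs from the same animals.

Here nothing touches liquid, and the controls are weighed minutes after exposure. They have no outside water to absorb and are already fresh tissue. The planned two-group comparison will answer the question.

1. I will randomize discs within each tail to blower or film, balancing disc level and processing order so that neither follows the treatment.

2. I will hold the blower's distance and temperature at our usual mounting settings and time both groups for the same ten minutes.

3. I will cut about 50 mg of outer annulus from the same position and depth in each disc. Drying should be strongest at the surface, so inconsistent depth would blur the result.

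4. I will cap each piece in a tared tube and weigh it straight away, since small samples lose water on the bench.

5. I will uncap the tubes, lyophilize until the mass stops changing, and compute water (%) = 100 × (wet − dry)/wet.

6. I will average each group within each tail, subtract film from blower, and report the mean difference across tails with its confidence interval. The first few tails will show me the variability and help me plan how many I need.

An interval entirely below zero will mean that the warm-air step dries the outer annulus, and I will report it as water loss. If the interval includes zero, I will see whether it still allows a loss large enough to matter before calling the step harmless.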